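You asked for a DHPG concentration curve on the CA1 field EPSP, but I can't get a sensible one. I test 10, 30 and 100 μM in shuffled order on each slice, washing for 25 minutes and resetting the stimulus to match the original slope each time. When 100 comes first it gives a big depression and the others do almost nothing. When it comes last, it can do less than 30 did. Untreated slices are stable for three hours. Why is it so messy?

The likeliest reason is that DHPG induces long-term depression, so your doses aren't independent. The acute effect partly washes out, but mGluR-LTD lasts well beyond an hour. When 100 μM comes first, it largely saturates that depression and leaves little for the other doses. When it comes last, the earlier doses have already used up much of the range. Receptor desensitization may add to this. Turning up the stimulus restores the slope by recruiting more fibers, but their synapses were bathed in DHPG too, so it only hides the depression. Your stable untreated slices argue against rundown.

Let's switch to one concentration per slice, applied once. Set the stimulus to give about 40 to 50% of the maximum slope, record at least 20 minutes of stable baseline, apply DHPG for 10 minutes, and wash for 60 without touching the stimulus. Measure the acute depression at the end of application and LTD at 50 to 60 minutes of washout, both relative to baseline, and plot them as separate curves. Check that the fiber volley stays steady.

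Spread the concentrations across slices from each animal in random order, aiming initially for six to eight slices per concentration from at least four or five animals, and account for animal in the analysis. Include vehicle and add 3 μM, plus 200 or 300 μM if we want an EC50, since three points won't define both ends. Keep temperature and flow constant, use fresh solution, and stick to one form of DHPG, because the S form is about twice as potent as the racemate.

If slices are scarce, an ascending cumulative series without washes or stimulus changes gives a rough curve, though it mixes acute depression with accumulating LTD.

Your existing recordings are still useful, because the first application on each slice is a valid measurement. Plot those alone, using the acute effect and the value just before you reset the stimulus. You may already have the beginnings of a sensible curve.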